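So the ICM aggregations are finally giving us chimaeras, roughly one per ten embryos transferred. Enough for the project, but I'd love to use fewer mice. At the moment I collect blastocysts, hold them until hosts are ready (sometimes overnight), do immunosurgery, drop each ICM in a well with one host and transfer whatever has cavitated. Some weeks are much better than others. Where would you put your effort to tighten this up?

I'd put the effort into donor age and drop the overnight hold. As blastocysts mature, the ICM forms a primitive endoderm face. If that points away from the host, it stays on the surface in place of trophectoderm, and the embryo can cavitate and implant but then fails, which could explain your uneven weeks. Check whether the poor sessions in your records were the ones with held donors.

- Mate the host females one day after the donor females, so that early E3.5 blastocysts and E2.5 8-cell hosts are ready on the same morning. Vitrified 8-cell hosts, warmed a couple of hours ahead, make good insurance.
- Aggregate within an hour or so of immunosurgery, in depressions narrow enough to keep the cells touching, and check contact an hour later.
- Be choosier at transfer, because hosts cavitate perfectly well without incorporating anything. After about 24 hours, pick blastocysts with a smooth wall, a good ICM and no excluded clump. A fluorescent donor marker makes this much easier.
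- Put six to eight per horn into recipients at 2.5 days post coitum.

Change the timing first, and record pups per embryo transferred separately from chimaeras per pup. Few pups points to embryo quality or recipients, while plenty of non-chimaeric pups points to incorporation.

If incorporation stays poor, try sandwiching each ICM between two hosts, though that costs extra embryos. When older donors are unavoidable, stick the endoderm face against the single host with phytohaemagglutinin (300 µg/ml in M2), using a live reporter such as Pdgfra-H2B-GFP to find it. Without a reporter, try blastocyst injection.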